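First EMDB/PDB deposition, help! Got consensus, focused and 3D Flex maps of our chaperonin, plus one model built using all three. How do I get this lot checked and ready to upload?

I'd deposit the consensus as the main EMDB entry with the PDB model, and the focused and 3D Flex maps as related entries or additional maps. If much of the model is only visible in the focused map, deposit against a composite, with the consensus and focused maps as their own linked entries.

Before uploading through wwPDB OneDep, work through these checks:

- Review anything built only from 3D Flex. Its half-maps share one deformation model, so even correlation beyond the training resolution may not be real. Check the unmasked FSC, since a tight mask can hide overfitted solvent noise. If it has a high-resolution bump or plateau that the focused map's lacks, use the Flex map only for mobile regions, filtered well short of the onset. Cross-check features in the conventional maps, and trim unsupported detail.
- Collect each reconstruction's sharpened and unsharpened maps, both unfiltered, unmasked half-maps, mask, and masked and unmasked FSC curves.
- Open everything together in ChimeraX to check hand, origin and calibrated pixel size.
- Finish with Phenix real-space refinement against the primary map, including B factors, with reference restraints where density is weak.
- Check MolProbity, Q-scores and map-model FSC, whose 0.5 crossing should lie near the half-map resolution at 0.143. Aim for a clashscore below 10 and almost no Ramachandran outliers.

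Have the mmCIF, full construct sequences including tags, symmetry, collection details, an entry image and ORCIDs ready, and state which map supported which residues. Run the standalone wwPDB validation server first, since it catches most problems. Then choose hold until publication, and allow a couple of weeks for the official report that journals request.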